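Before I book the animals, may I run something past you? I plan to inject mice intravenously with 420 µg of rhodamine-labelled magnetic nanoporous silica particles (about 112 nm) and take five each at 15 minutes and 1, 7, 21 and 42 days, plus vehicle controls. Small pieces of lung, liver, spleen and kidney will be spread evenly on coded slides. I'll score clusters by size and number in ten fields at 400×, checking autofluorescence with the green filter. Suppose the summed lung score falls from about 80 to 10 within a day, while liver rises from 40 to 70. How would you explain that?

Let's follow the injection. Venous blood passes through the lung before it reaches the liver. Single 112 nm particles pass easily through capillaries about 5 µm wide, but magnetic silica particles can form loose aggregates that lodge there, and the clusters we see at 400× favour exactly that population. As they break up or wash through, Kupffer cells collect them, along with particles still circulating.

Could sampling produce the pattern instead? A small smear and ten fields give a noisy estimate, especially for patchy lung deposits. But we would need an eightfold error that follows time point across five mice per group, on coded slides, while liver moves the other way. That is unlikely. The smaller liver rise is more vulnerable to scatter, so we should check that it holds across individual animals and take pieces from the same lobes each time.

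We should also consider blood left in the lung at 15 minutes, since circulating particles would add to its early score. Dispersed particles would mostly give haze, however, so they are a weaker explanation for large discrete clusters. A blood smear at that time would show how much they contribute, and either way the lung signal is transient.

Our likeliest explanation is therefore temporary first-pass trapping in lung capillaries, followed by release and uptake by liver macrophages, probably with some going to spleen. We shouldn't try to balance the 70 points lost against the 30 gained, because the scores are semiquantitative and the liver is roughly seven times heavier. Nor do they prove that the liver's whole gain came from the lung. The design is adequate to show this redistribution. Before booking, we would check the suspension for aggregation in the injection vehicle and plan to keep some tissue for sections, which would show where the clusters sit.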